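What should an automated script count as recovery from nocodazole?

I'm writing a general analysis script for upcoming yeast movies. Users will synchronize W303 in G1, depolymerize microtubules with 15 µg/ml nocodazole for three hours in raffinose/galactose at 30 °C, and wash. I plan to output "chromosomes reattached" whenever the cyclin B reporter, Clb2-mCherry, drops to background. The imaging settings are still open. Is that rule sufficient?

**Best answer**

Ask your users for a Mad2-GFP channel. Foci of this checkpoint protein normally mean that chromosomes remain unattached, and with your W303 protocol they are still present at the start of degradation in over half the cells that go fully dark. Your rule would pass all of those, because it detects only the activity of APC/C, which targets Clb2 for destruction.

Have the script smooth background-corrected Clb2 traces and detect where persistent decline begins. Give arrested cells and partial declines their own categories. For Mad2, deconvolve, maximum-project, run a Laplacian-of-Gaussian filter and keep each cell's top value. Flag onset values above 1.1 times the maximum from the first 20 minutes, during G1.

Not every spot is necessarily an unattached chromosome, so require recalibration if drug-free cells get flagged or small parameter changes overturn the result.

Users wanting less missegregation can overexpress Mad2, which conceals foci and requires scoring segregation directly, or use the APC-A mutant, which leaves many nuclei undivided. Both hold up mitotic exit.

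Label Clb2-only output "APC/C active", and reserve "recovered" for cells whose foci cleared first.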